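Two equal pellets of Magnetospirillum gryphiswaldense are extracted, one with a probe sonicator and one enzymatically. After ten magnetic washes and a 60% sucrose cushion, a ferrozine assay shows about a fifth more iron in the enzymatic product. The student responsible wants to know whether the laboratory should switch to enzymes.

Give each cell one unit of iron, with a share f, about 0.25–0.45, in magnetite. If a fraction u stays intact, released crystals supply f × (1 − u). Intact cells can survive purification with all their iron, adding k × u, where k is their relative recovery. The reading is therefore inflated by the factor 1 + k × u / [f × (1 − u)].

At 90% lysis and equal recovery, this predicts a 25–45% excess, enough to explain the lead. Before switching, measure u by counting DNA-stained cells before and after lysis. If cells persist, disrupt, repurify and reassay.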